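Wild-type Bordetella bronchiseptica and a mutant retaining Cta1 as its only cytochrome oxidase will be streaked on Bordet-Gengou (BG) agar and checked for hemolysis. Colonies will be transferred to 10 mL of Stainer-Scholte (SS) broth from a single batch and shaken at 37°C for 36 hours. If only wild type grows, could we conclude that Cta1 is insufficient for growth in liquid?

The draft grows cells under one set of conditions and immediately judges them under another. Organisms retain effects of their earlier surroundings, so a failure may originate before the assay. Nematodes reared warm, for example, largely fail to make certain stress granules during a later heat shock, by an unknown mechanism.

Here the rearing takes place on BG, and a wild-type control cannot show how a mutant copes with leaving it. The proposed conclusion would understate what Cta1 can do.

This mutant fails in SS broth when taken directly from BG, yet grows nearly normally after a passage on SS agar. The observation is qualitative and unexplained, with no suppressor mutation found to account for it. Please revise as follows.

1. Give the mutant 72 hours on BG, starting wild type a day later.
2. Restreak both on SS agar with the broth's supplement, and incubate at 37°C until pickable.
3. Inoculate broth at equal density from these plates and from fresh BG plates.
4. Attribute growth only from SS agar to culture history. Suspect a real defect in this broth only if the mutant fails from both.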